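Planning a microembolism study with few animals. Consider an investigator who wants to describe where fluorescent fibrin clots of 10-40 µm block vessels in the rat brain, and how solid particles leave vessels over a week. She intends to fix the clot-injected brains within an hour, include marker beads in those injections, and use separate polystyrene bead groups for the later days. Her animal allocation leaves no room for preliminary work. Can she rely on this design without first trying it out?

Yes. A pilot is needed before sampling fibrin late, and her design avoids that. Clots of this size can be undetectable in rat brain a day after successful delivery, so a schedule taken from mice may yield nothing to score. Beads last through the week, and they also verify each injection. The expectation of occluding clots at one hour rests on little evidence, so she should read her first brains promptly and, if they contain only beads, check the label and fix the rest sooner.

The procedure is as follows.

1. For the clot group, prepare 10,000 labelled clots per rat. Add beads of a distinct colour, no more than are needed to be found reliably.

2. For the bead groups, suspend 25,000 beads of 15 µm and 5,500 of 25 µm in 200 µl of PBS containing 2% BSA. This dose opens the blood-brain barrier and swells the injected hemisphere.

3. Place temporary ligatures on the external carotid and occipital arteries. Deliver the suspension into the common carotid with a 29 G needle, control the bleeding and release the ligatures.

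4. Fix clot-injected brains within the first hour, and bead-injected brains on days one, three and seven. Inject fluorescent tomato lectin intravenously at 1 mg/kg five minutes before perfusion, and stain the sections for laminin.

5. Remove from the analysis any animal whose bead count is far below that expected for its dose. The allocation should allow for failure of about one injection in five.

6. Record each particle as inside, leaving or outside its vessel. Almost all beads should be intravascular on the first day, with roughly half leaving or outside at a week.

The two arms answer separate questions, and cultured endothelium takes up beads and fibrin differently. She should proceed as planned, reporting the early brains as a picture of clot occlusion and the later ones as a time course of bead extravasation.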